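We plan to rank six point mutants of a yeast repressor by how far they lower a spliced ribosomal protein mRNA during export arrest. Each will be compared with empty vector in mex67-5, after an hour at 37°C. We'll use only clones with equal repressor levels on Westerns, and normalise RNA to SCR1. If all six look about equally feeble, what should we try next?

Unequal expression is the usual suspect, but your Westerns will cover that. I'd look at what the control goes through. When a shared treatment does some of the test agent's work, it uses up the range in which differences could show. Drug solvents can do this in infected mice, easing the disease so that the drug has less to cure.

Your shared treatment is the arrest. The nuclear exosome can destroy trapped transcripts even with empty vector, so strong and weak mutants would all seem weak.

Try stabilising that RNA by repeating in mex67-5 rrp6Δ, with wild type and each single mutant as controls. Sample empty vector at 15, 30, 60 and 120 minutes, and take the earliest time when old message has mostly gone and enough spliced RNA remains to show a severalfold drop. Not every lab sees this masking, so before ranking anything, verify that losing Rrp6 lifts the blocked control and that the unmodified repressor lowers it again.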